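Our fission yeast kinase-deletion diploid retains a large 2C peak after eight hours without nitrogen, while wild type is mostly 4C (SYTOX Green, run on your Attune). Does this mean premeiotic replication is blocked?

Not necessarily. The 2C peak suggests that the cells are in G1, but it doesn't show that they entered meiosis. My first suspicion would be failed or delayed entry, since several pombe kinases act in the starvation and pheromone signalling that comes before replication.

Another possibility is that many cells express only one mating type and so stay at 2C without entering meiosis. These arise readily in standard ade6-selected diploids, probably through mat1 switching, and PCR on a culture or colony can't exclude a mixture. Fluorescent map3 (P) and mam1 (M) promoter reporters let you analyse only small cells expressing both. Also compare growing cells with known haploid and diploid controls, because a G2 haploid also reads as 2C. A true replication block is the explanation I'd accept only after excluding these.

Repeat with two or three freshly made diploids, ideally from nonswitching mat1-P H1Δ17 and mat1-M H1Δ17 parents, selecting for a different antibiotic marker linked to each allele. Sample at time zero, hourly to eight hours, and then at 12 and 24 hours, with mei3Δ as a 2C arrest control. Growing diploids are mostly 4C, so you should see wild type pass through 2C and return to 4C. Stain the same samples with DAPI to score horsetail nuclei and divisions, count asci at 24 hours, and save pellets for RT-qPCR of mei2, mei3 and rec8.

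A late move to 4C followed by asci means a delay. Little mei2 or mei3 induction points to an entry defect. If mei3 and rec8 come on but DNA content stays at 2C in cells expressing both mating types, you have a good case for a replication defect, while a shoulder between the peaks suggests that replication starts and then slows or stalls. On the Attune, use a low flow rate, treat thoroughly with RNase and gate out doublets, since two stuck G1 cells can pass for 4C.

If the result remains ambiguous, put the deletion into pat1-114, arrest in G1 by nitrogen starvation at 25°C, then restore nitrogen and shift to 34°C. This bypasses the normal entry signals, and controls usually replicate at about two to three hours. Normal replication there would place the kinase in those signals, though not necessarily upstream of Pat1, since Mei3 may also promote S phase separately. Continued failure would support a role closer to S phase.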